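Rigid acceptance rules lose the real cases that least resemble the standard.

Mammary progenitors grown singly in gel are often counted by the visible structures they form. Those making small clones get missed, although replating apparently empty wells reveals them by the colonies that they yield.

Cells engineered to express the clock repressor CRY1 can contain less total CRY1 than their parents, possibly through feedback. Screening for extra protein discards working clones, which are better recognised by repression of target genes.

Both screens mistake a common appearance for a necessary one.

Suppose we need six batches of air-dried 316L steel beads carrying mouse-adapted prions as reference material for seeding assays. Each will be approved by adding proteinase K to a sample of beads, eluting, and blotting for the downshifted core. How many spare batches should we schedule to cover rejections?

Approval again rests on appearance, so an atypical success will count as failure. The downshift corresponds to the visible structure or extra protein, and spares could all be wrongly rejected too. Resistant prion protein digested on steel can remain as weaker, unshifted bands, possibly through shielding, and such beads can still seed aggregation.

1. Prepare matched uninfected beads, and run both types with and without enzyme.
2. Verify that uninfected beads lose a clear signal, uninfected homogenate clears and infected homogenate shifts.
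3. Approve batches retaining signal at either position, and base spares on failures under this rule.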